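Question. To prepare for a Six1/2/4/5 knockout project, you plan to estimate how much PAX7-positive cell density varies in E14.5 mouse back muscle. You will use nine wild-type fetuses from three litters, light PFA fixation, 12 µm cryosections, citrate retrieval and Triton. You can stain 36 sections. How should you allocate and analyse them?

Model answer. Counts based on a marker mislead when the condition under study dims that marker, as when cells dying of a fluorescent virus go dark and are scored as uninfected. Six1/2/4/5 knockouts probably make less PAX7 per cell, and their progenitors seem absent unless sections receive 10 minutes of −20°C acetone and 10 minutes of air-drying before blocking.

These fetuses, however, are all wild type, and citrate with Triton detects normal PAX7 levels at this stage. Use the standard stain on four sections per fetus at matched axial levels. Divide counts by muscle area, average within each fetus, and report the spread of the nine values, noting their litters.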